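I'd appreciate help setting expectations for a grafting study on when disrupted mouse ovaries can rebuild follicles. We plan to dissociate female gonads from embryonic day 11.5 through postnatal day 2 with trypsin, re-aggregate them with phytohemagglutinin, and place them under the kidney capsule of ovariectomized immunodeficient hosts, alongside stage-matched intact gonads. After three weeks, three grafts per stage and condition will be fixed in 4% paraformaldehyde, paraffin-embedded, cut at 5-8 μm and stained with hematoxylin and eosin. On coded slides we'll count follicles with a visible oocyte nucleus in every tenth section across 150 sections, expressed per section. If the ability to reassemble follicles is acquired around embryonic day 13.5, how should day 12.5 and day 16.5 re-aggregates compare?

The straightforward expectation is that day 12.5 re-aggregates will contain few or no follicles, while day 16.5 re-aggregates will contain many. The younger cells are separated before they acquire the ability to reassemble, whereas the older oocytes are already in meiotic prophase and should recruit pregranulosa cells again.

The main thing that could undo that reading is the age difference at collection. If day 12.5 tissue merely needed longer, or tolerated grafting poorly, an empty graft would say little about reassembly. However, three weeks takes it to roughly the equivalent of postnatal day 14, against day 18 for the older tissue. Follicles normally assemble within a few days of birth, so even a delay of several days leaves ample time. Your intact day 12.5 grafts also share the starting age, graft site and host environment, and will show directly whether that tissue can make follicles when left undisturbed. Three grafts per group will not resolve subtle differences, but sampling every 50 to 80 μm is adequate to distinguish near absence from abundance.

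The expectation therefore holds. Day 12.5 re-aggregates should score at or near zero follicles per section and consist mostly of somatic tissue. Day 16.5 re-aggregates should show clearly higher counts, with primary, secondary and possibly antral follicles, although cell loss during dissociation may leave them below their intact counterparts. Intact grafts should form follicles at both ages.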